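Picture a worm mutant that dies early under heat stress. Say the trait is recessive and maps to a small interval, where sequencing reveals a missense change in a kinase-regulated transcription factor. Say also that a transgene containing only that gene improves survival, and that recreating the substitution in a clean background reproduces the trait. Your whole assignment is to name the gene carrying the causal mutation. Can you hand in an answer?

You can. You would need more if you were claiming that the protein had lost its activity, because a recessive, rescuable missense allele can make an active repressor. For that claim, you would knock the gene down in the mutant and compare the allele with a null. But look at what you were asked for, which is only the gene's identity. Mapping, sequencing, rescue and the recreated substitution establish that for a gain or a loss alike. Report this gene as the one carrying the causal mutation, and hand in your answer.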